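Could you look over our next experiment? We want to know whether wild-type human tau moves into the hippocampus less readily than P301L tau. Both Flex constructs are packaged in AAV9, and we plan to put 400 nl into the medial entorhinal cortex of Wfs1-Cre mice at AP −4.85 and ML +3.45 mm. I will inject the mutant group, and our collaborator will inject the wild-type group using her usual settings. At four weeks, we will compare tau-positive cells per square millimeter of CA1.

Agree on one depth first, and have each surgeon inject both constructs. Sharing a Cre line does not guarantee sharing a pathway. With P301L tau at your coordinates, DV −3.3 mm directs spread selectively to CA1, whereas DV −3.7 mm directs it toward the dentate gyrus and leaves CA1 weaker. If your collaborator goes deeper, wild-type tau could seem less mobile simply because it went elsewhere.

1. Recalibrate before starting. Those expectations rest on sparse evidence and apply to 700 nl of AAV2/6. Test both depths using 400 nl of an AAV9 Cre-dependent reporter, with Wfs1 and reelin co-staining.
2. Choose the depth that labels axons in CA1 stratum lacunosum while largely sparing the dentate molecular layer.
3. Map every injection's center and ventral reach, blind to construct and hippocampal outcome. Compare constructs only within a placement class.
4. Measure density in both CA1 and the dentate, and report their difference per mouse. Low CA1 with high dentate density suggests rerouting.
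5. Check CA1 for transgene RNA by in situ hybridization, since its neurons also express Wfs1 and could make tau from stray vector.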